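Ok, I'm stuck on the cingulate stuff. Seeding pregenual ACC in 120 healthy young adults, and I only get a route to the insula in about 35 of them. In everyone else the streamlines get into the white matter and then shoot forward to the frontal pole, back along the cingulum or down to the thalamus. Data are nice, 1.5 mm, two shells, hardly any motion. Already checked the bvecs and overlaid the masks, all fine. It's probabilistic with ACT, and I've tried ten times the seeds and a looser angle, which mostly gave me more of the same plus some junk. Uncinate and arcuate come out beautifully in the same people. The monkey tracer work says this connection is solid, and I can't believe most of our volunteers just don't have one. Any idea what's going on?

Your volunteers almost certainly have the connection. My best bet is a crossing fiber bottleneck: these axons must cross the cingulum, forceps minor and anterior thalamic radiation, then turn back through the extreme capsule. Streamlines follow those dominant bundles instead, which is why extra seeds gave you more of the same. The uncinate and arcuate are much easier targets.

Take five successes and five failures and inspect the FODs where the routes diverge. If they point mainly anterior to posterior, reweight them to favor weak but consistent orientations:

1. Align everyone's FODs and sample a few hundred shared directions.
2. In the crossing white matter only, divide each voxel's amplitude in each direction by its standard deviation across participants, working in native space. I'd floor tiny deviations and restore each voxel's total amplitude.
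3. Refit spherical harmonics and retrack with your original settings.

Gains should concentrate in insula and ventrolateral prefrontal cortex. Uniform gains suggest you've just flattened the FODs. Evidence is limited, and it's untested with multi-tissue CSD, so report both versions.

You can also seed any small lateral lobe, requiring both endpoints, and track backward from anterior insula. Use multi-shell multi-tissue CSD, a cutoff around 0.05, your original angle and -backtrack, with exclusions at the midline, thalamus and posterior cingulum.

The other candidate is ACT ending streamlines early, because the thin white matter around the claustrum and putamen is easily labeled gray. If the route appears without ACT, correct the segmentation there.

Check with deterministic tracking that your 35 and any recovered routes match the tracer anatomy. If recovery stays patchy, build a template from the good ones, or track on a group FOD template, and sample that corridor in all 120. I wouldn't analyze presence or absence as an individual difference.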